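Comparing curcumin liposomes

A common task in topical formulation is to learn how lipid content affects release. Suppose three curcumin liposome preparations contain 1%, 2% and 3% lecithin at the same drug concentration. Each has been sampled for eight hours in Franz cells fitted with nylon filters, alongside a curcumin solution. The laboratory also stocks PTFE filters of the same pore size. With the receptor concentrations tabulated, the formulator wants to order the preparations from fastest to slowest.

First run all three preparations and the solution on both filters, presoaked in receptor medium. The 3% preparation matters most. Vesicles may associate with a filter, so materials that pass dissolved curcumin equally well can order liposomes differently. A much faster solution offers no assurance, since the filter may be slowing the liposomes.

For each pairing, plot cumulative release per area against the square root of time. Record the slope (rate) and squared horizontal intercept (lag), then assay an ethanol extract of the filter. Reject a material that combines slower release, longer lag and greater retention.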